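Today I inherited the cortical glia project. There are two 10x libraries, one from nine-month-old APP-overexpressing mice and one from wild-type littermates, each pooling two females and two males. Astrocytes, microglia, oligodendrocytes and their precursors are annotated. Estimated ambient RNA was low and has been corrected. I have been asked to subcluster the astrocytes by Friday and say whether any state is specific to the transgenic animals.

Each genotype has exactly one library, so genotype and preparation are inseparable. Low contamination does not reassure me, since Cmss1 and Cdk8 can still be elevated library-wide and split astrocytes artificially. Misassigned ribosomal RNA reads might explain this, but that is unproven.

I will extend the mitochondrial, ribosomal, sex and dissociation exclusions with Cmss1, Cdk8, Gm42418 and Malat1, plus App, which could sort cells by genotype alone. Before extracting astrocytes, I will compare libraries inside all four glial types and flag whatever moves over twofold in one direction throughout. Unrelated strays go on the list, but an interferon program would stay.

From 3,000 variable features, I will keep the first 2,000 that are not listed, retaining all counts. Clustering with and without the list will show whether loadings, markers or library balance depend on it. Any transgenic cluster should also contain both Xist-positive and Y-positive cells. One sex alone, with Cdkn1a and Fkbp5 echoed in microglia, could mean one stressed animal. Friday's conclusions will be tentative pending replicate libraries.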